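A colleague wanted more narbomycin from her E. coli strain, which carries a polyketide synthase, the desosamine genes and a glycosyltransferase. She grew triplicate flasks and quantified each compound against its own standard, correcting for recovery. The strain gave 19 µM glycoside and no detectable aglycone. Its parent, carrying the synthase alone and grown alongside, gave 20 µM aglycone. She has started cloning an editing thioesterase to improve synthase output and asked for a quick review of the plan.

Most people would work on the synthase first, and here that is right. Complete conversion can mislead when adding sugar genes collapses total polyketide output. In that case, deleting pathways that compete for the TDP-sugar precursor can raise titre around tenfold, even with no aglycone left over. The check is to divide molar glycoside plus remaining aglycone by the aglycone made without sugar genes. Her flasks give 19/20, or 0.95, so there is almost no lost output to recover. She should continue with the thioesterase and compare absolute glycoside titre with her current strain in triplicate.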